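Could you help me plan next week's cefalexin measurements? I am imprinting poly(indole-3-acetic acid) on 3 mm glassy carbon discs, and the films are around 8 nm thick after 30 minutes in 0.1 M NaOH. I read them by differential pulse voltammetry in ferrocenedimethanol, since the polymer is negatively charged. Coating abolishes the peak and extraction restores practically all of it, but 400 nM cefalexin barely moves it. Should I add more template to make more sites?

Leave the recipe alone and switch to 10 mM ferricyanide in phosphate buffer at pH 7.4. Your restored peak shows that the extracted film scarcely impedes ferrocenedimethanol, so even filled sites could go unnoticed. Ferricyanide stays partly suppressed by this polymer, which is what the readout requires. Using new films, verify that extraction raises its peak to a value, I₀, still clearly short of bare carbon. Rinse, incubate for 30 minutes in stirred, probe-free cefalexin, rinse identically and measure I. Judge success by how far (I₀ − I)/I₀ exceeds the non-imprinted value.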